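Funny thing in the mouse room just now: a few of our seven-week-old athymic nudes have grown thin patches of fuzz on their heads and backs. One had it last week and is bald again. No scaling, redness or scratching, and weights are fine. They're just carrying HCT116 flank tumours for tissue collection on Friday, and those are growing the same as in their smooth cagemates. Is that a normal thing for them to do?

Yes, that's normal. Nude mice have hair follicles that still cycle, but the Foxn1 mutation leaves the hair shafts weak, so most curl up or break off around the skin surface. During a growth phase, enough can emerge to make a thin fuzz, often on the head and back, which then disappears again. It's particularly noticeable in young animals, and your mouse that went bald within a week fits the pattern well.

It doesn't mean that they are regaining a thymus or that you've been sent the wrong genotype, as a heterozygote would have a full coat. With healthy skin, steady weights and matching tumour growth, there's no reason to test or exclude them, so go ahead with Friday's collection as planned.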